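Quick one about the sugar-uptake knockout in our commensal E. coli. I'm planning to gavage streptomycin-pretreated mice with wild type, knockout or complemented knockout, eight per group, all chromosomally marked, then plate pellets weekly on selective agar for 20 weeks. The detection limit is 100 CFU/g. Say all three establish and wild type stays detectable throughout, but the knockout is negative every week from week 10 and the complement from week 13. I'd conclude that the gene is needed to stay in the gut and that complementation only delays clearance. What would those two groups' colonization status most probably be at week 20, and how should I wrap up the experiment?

What does a negative pellet tell me? It says that shedding is below 100 CFU/g. A pellet weighs only tens of milligrams, so each plating samples very little. A small population in cecal mucus or crypts could be missed.

Could the marker simply have been lost? That is unlikely, since it is chromosomal. Could the plating have failed? Wild type keeps growing, so I doubt it. Don't so many consecutive negatives settle the matter? They rule out an unlucky sample from a population near the limit. They say little about a stable population far below it.

Why would I expect such a population here? Streptomycin was only a pretreatment. It opened a niche, and the recovering microbiota then competes for sugars. A weaker strain should shrink as that happens. But these strains established and had weeks to reach sheltered sites. E. coli can also use several sugars, so losing one uptake route need not remove every niche. Suppression and extinction would give identical plates.

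Does the complement support the gene's role? Only weakly. It also disappears from pellets, which could reflect poor expression or a second mutation. A three-week delay is not a full rescue.

How can I separate suppression from loss? I would remove the competitors again, assuming the strains are streptomycin resistant. Survivors should then expand into the countable range.

My expectation is that both groups still include mice colonized below detection at week 20. I think that is more likely than complete clearance, though I am only moderately confident. Before ending, I would give half of each group streptomycin again, housed singly in clean cages, and plate for a week. From the other half, I would culture cecal and colonic tissue with selective enrichment. Any recovery of the knockout would show that the gene is not required for persistence. Until then, I would report only loss of detectable shedding.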